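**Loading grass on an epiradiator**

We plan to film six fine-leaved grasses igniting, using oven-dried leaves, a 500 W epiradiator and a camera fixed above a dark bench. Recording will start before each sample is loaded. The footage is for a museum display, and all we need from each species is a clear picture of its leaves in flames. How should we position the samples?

**Best answer**

Damp leaves that refuse to burn would be the usual concern, but yours are oven-dried.

Strong heating of a flimsy specimen can make the response immediate, which wipes out differences in timing. Fine grasses can light instantly on a 500 W disc, so people comparing species lift them onto mesh 1 cm above it, at 370–400 °C, to obtain delays of about 1–4 s.

Your leaves may well catch on contact too. However, that only harms someone who needs the interval before the flame, and you need just the flame, with the camera already rolling. Drop each sample directly onto the hot disc with long forceps, under your normal extraction, and film until it burns out.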